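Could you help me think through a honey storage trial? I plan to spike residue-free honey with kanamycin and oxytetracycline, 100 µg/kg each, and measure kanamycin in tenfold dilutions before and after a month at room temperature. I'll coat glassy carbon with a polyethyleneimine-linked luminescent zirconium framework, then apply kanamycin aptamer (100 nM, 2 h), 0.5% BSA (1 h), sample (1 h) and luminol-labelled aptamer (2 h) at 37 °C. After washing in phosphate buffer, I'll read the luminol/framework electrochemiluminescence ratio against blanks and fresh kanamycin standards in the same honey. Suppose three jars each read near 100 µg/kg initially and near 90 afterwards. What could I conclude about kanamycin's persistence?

Your jars contain oxytetracycline, but your standards contain only kanamycin. If oxytetracycline added to the signal and then degraded during storage, as it can in honey, its disappearance could look like kanamycin loss. If it masked the signal instead, its decay could hide a loss.

For either to matter, it would have to compete at the aptamer or stay on the coating in appreciable amounts. After dilution, both drugs are at roughly 20 nM, so there is no large excess to make up for weak binding. Oxytetracycline is also structurally very different from an aminoglycoside. It can coordinate zirconium, but the surface is blocked and washed, and adsorption alone would not be expected to recruit the labelled aptamer. Most tellingly, your initial readings provide the check. With oxytetracycline at its highest concentration, all three jars return the amount of kanamycin you added, measured against standards that lack it. Interference is therefore unlikely to explain the result, and making the standards in the same honey accounts for the general matrix effect.

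You could conclude that kanamycin largely persists in this honey, with about 90% still measurable after a month at room temperature. Using fresh standards on each occasion protects that comparison against changes in electrode response between sessions.

Whether the remaining 10% is a real loss depends on your precision. Report the paired change for each jar with a confidence interval, and compare it with the variation between independently prepared electrodes and calibrations. A difference of that size can fall within the error of a hand-coated sensor, and two time points so close in value would not support a useful half-life. The practical finding holds either way: a month of storage at room temperature leaves most of the kanamycin in the honey.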